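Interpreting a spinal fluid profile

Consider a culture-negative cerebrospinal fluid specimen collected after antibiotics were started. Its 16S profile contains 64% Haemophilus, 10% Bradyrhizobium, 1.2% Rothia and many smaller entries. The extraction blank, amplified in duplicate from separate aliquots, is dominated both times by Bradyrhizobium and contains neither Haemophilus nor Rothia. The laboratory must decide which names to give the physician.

Absence from a blank proves little, because contaminants at about one copy per PCR or fewer enter tubes randomly. When separately amplified blanks share a dominant contaminant, measure taxa against its abundance within the specimen. Accept those above it, reject those below about a fifth of it, and call intermediate taxa likely only if all blanks lack them. Here Bradyrhizobium sets boundaries of 10% and 2%, so Haemophilus is reported and Rothia omitted. Low-load specimens without such a reference require replicate PCRs, with only reproducible taxa unexplained by controls being trusted.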